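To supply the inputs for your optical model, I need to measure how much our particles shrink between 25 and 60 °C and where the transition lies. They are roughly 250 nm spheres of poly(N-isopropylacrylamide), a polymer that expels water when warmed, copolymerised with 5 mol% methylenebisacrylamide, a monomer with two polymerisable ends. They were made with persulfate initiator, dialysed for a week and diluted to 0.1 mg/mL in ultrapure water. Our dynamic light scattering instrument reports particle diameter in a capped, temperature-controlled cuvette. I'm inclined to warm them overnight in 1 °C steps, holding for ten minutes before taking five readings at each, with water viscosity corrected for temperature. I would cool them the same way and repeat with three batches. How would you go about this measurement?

Will these particles stay intact on both sides of the transition? Uncrosslinked poly(N-isopropylacrylamide) particles would dissolve in cool water, but methylenebisacrylamide ties the chains into a covalent network. At 5 mol%, I expect microgels that swell and collapse reversibly. A week of dialysis removes salts and residual monomer, and any remaining loose chains should scatter weakly beside 250 nm spheres.

Could they stick together when hot, making shrinkage look like growth? Collapsed particles attract each other more strongly, but persulfate leaves covalently attached sulfate groups that dialysis cannot remove. Shrinking packs those charges closer together, and ultrapure water barely screens their repulsion, so aggregation is unlikely. Could that repulsion distort diffusion instead? If swollen particles are around 10–20% polymer, 0.1 mg/mL occupies at most about 0.1% of the volume. That puts neighbours roughly two micrometres apart, so interactions and multiple scattering should be minor.

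Does the sample keep up with the temperature steps? Heat diffuses through water at about 0.14 square millimetres per second, giving roughly three minutes to cross five millimetres. Gels this small adjust in far less than a second. Ten minutes is therefore adequate, and the cooling run will expose any lag. Water's viscosity nearly halves over this range, which would badly distort the diameters, but that correction is already included.

What about losses overnight? The cap limits evaporation, and a slight concentration change would not alter particle size. Settling is also negligible for spheres this small and this close to water's density, amounting to around a millimetre or less.

I would run the measurement exactly as you propose, and I am confident it will supply the inputs needed. Steps of 1 °C should resolve the transition, which I expect in the low to middle thirties. Plot hydrodynamic diameter against temperature for heating and cooling, take the steepest point as the transition, and report the ratio of diameters at 60 and 25 °C with the spread across your three batches.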